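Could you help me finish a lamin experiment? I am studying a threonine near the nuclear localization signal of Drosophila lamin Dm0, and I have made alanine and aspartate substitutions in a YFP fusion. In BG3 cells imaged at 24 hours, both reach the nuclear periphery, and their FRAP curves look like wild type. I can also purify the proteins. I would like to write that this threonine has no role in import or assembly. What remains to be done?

Your images and curves come from proteins that are farnesylated at their C-terminal CaaX motif and thereby attached to membranes. That attachment can both place a defective lamin at the periphery and restrain it there, so the two results could be wrong together.

Your priority is three more plasmids. Swap the CaaX cysteine for serine in wild type, the alanine mutant and the aspartate mutant. Run all six in BG3 cells at comparable expression, adding free YFP as a mobility standard. Expect a fainter rim from the swap itself, and always measure a mutant against the wild type that shares its tail.

Next, examine some 200 cells for each construct at 24 hours and again at 48, since entry takes time. A cell counts as nuclear or cytoplasmic when three quarters or more of its fluorescence is there. The rest are mixed.

Then collect separate FRAP series for the periphery, nucleoplasm and cytoplasm, and compare only like regions. The mobile fraction is (plateau − postbleach)/(prebleach − postbleach). A circular bleach of radius w with half-time t gives a diffusion coefficient of roughly w²/(4t).

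For an independent check, hold each purified protein at 0.1 mg/ml in physiological buffer for an hour and centrifuge at 12,000 g for 20 minutes. Compare how much remains soluble with wild type and an established nonpolymerizing mutant, bearing in mind that aggregates sediment too.

If a mutant differs only after the swap, the anchor was probably compensating. Cytoplasmic accumulation would still leave both import and retention as explanations. If everything matches, report no detectable effect in either background, noting that endogenous lamins might supply some rescue. Masking is only sparsely documented, and your site may well be neutral. Until you have the new constructs, though, write only that you detected no difference in farnesylated Dm0 and that its anchor could be hiding one.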